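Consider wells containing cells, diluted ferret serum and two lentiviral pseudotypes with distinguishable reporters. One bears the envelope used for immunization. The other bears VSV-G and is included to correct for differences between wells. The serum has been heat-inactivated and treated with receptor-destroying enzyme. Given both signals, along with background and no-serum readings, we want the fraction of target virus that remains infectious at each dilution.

The customary calculation divides the target signal by the standard's, which works only if serum spares the standard.

Let w be a well's relative efficiency, and let t and s be the surviving fractions of target and standard. After background subtraction, the signals are T = T₀wt and S = S₀ws, where T₀ and S₀ are no-serum values. Therefore:

(T/T₀) / (S/S₀) = t/s.

The well effect cancels, but s remains. If s were one half, apparent infectivity would double and neutralization would look weaker. Ferret serum can push s below one for VSV-G, even after heat and enzyme treatment.

The ratio cannot reveal s, so measure S/S₀ itself in replicate wells, across all dilutions of several immune and pre-immune sera under assay conditions. Require values near one, within no-serum scatter, with no dose dependence.

Begin with RdPro, a modified RD114 envelope, for ferrets. Either envelope suits mice, and other species need both tested. Evidence is sparse, so verify RdPro as well. If your only standard is inhibited, use T/T₀ and assess specificity with paired pre-immune sera.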